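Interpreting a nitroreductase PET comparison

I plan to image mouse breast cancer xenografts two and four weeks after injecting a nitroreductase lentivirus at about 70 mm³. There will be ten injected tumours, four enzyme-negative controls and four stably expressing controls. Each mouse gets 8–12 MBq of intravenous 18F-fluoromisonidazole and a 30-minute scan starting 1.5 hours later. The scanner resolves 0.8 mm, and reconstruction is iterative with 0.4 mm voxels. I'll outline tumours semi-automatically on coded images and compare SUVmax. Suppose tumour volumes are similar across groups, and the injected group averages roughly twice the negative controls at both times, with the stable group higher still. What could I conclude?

You could conclude that the lentivirus produced functional nitroreductase expression, detectable by PET at two weeks and persisting to four, provided the difference is reasonably consistent across animals. The higher signal in stable tumours fits with only some cells being transduced after injection, although SUVmax cannot tell you what fraction.

Because SUVmax uses one voxel, it is fair to ask whether noise could create the gap. Noise does push maxima upwards, especially with small voxels and in larger tumours. However, 8–12 MBq and a 30-minute acquisition should give good counts in a mouse, making that bias roughly tens of percent at most. All groups also share the dose range, reconstruction and tumour size, so they share most of the bias. It could not plausibly double one group's average on two separate occasions.

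Similar volumes also make size-related hypoxia an unlikely explanation, and coded images guard against biased outlining. The ordering of negative, injected and stable tumours is what successful gene delivery predicts.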